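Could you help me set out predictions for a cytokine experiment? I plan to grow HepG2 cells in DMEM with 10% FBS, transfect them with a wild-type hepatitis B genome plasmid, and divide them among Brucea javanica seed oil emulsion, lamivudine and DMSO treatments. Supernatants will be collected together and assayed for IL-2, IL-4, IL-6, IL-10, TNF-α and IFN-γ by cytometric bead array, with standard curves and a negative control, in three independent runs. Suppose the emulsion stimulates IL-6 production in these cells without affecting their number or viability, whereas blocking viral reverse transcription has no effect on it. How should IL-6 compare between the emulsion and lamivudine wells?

Let's follow IL-6 from the cell to the cytometer. We begin with transfection, which could stress the cells or trigger DNA sensing before any drug arrives. But we divide the same transfected population among the treatments, so that background is shared. To hide the emulsion's effect, it would have to push secretion close to its ceiling, which is unlikely given the weak DNA sensing and low IL-6 output of HepG2 cells. Lamivudine blocks reverse transcription, which we have supposed leaves IL-6 unchanged.

Next, IL-6 enters the medium, where some is taken up by cells and a little may stick to plastic or oil droplets. Could the emulsion remove the extra cytokine or obscure its detection? It would have to lose half the signal to cancel a twofold induction. IL-6 is a soluble protein, and 10% serum supplies a vast excess of other proteins to coat those surfaces. At the cytometer, washing and gating on the beads' own fluorescence should exclude most droplets. We therefore have little reason to expect a loss that large.

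Finally, we convert bead fluorescence into concentration. Because basal secretion is low, the lamivudine and DMSO wells could fall below the lowest standard. That would prevent us from quoting a reliable fold change, but would conceal the direction only if the stimulated wells also stayed below detection. Cell number and viability are unchanged, so with equal volumes and collection times, greater production gives a greater concentration.

We should predict higher IL-6 in the emulsion wells than in the lamivudine wells, with lamivudine close to DMSO. The size of the gap depends on how strongly the emulsion stimulates the cells, and any readings beneath the standard range should be reported as below the quantification limit.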